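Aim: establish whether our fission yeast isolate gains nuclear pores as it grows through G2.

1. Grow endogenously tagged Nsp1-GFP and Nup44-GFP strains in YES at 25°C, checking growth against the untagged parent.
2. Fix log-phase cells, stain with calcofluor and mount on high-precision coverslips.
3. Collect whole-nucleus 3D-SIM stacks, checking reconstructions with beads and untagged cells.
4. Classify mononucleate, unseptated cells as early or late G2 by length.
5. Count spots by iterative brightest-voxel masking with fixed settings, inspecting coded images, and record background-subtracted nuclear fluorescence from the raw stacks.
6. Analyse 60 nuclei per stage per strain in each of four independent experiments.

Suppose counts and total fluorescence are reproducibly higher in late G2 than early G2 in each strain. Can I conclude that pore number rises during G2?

Spot counts are an imperfect measure of pore number because 3D-SIM resolves roughly 120 nm laterally and 300 nm axially. Neighbouring pores can merge, and a fixed mask can remove more than one at once. At similar pore densities, this mainly causes undercounting at both stages. The more serious possibility is that an expanding nucleus separates existing pores, producing more spots without any assembly.

Total fluorescence addresses that possibility. Spreading a fixed set of pores would leave their summed signal approximately unchanged, whereas here it rises. Because it comes from background-subtracted raw stacks, that rise does not depend on reconstruction or masking. Untagged cells and beads also make autofluorescence and reconstruction artefacts unlikely sources of extra spots.

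Conversely, fluorescence could rise because each pore gains tagged protein or because an unassembled pool grows. Nsp1 and Nup44 belong to the same channel subcomplex, so they are not wholly independent witnesses. Still, their copy numbers are largely constrained by the pore scaffold, and diffuse protein should not create distinct envelope spots. Explaining both measurements without new pores would require a less plausible combination of protein accumulation and altered detection.

Staging is reasonable because fission yeast in rich medium completes replication around septation, leaving unseptated, mononucleate cells predominantly in G2, with length tracking progression. A few long cells may have entered mitosis, but are unlikely to drive the result. Growth checks and agreement between two tags also weigh against a tagging artefact.

Go ahead as planned and, given those results, conclude that pore number rises during G2 in this isolate. The risk of a false increase is low, and confidence in its direction is high, although the counts remain estimates of absolute number.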